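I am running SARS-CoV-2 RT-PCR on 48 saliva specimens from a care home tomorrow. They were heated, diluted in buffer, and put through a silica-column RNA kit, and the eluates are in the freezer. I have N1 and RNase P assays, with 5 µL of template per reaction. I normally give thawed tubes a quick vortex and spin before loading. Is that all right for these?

Yes, thaw them on ice, mix briefly, spin down, and load as usual. Mixing can cause false negatives when unextracted saliva goes directly into RT-PCR, probably by resuspending inhibitory debris. Those tubes should settle for five minutes before the supernatant is sampled, although labs report mixed results. Your columns have already removed that debris, so there is nothing to settle, and mixing evens out the thawed RNA. Keep your normal controls. If you ever drop extraction, compare mixed and settled spiked salivas to check the effect yourself.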